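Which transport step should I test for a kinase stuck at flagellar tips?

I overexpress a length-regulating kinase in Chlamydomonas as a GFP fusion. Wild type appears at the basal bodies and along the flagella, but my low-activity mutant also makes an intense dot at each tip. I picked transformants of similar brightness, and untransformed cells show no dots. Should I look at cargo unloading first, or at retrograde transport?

Best answer: A dot forms when protein is retained at the tip, and the retention can come from either half of your fusion. Many GFPs stick weakly to themselves. An active kinase that restrains its own import may stay too dilute for this to matter, while the weakened one crosses the threshold. Equally bright transformants can therefore differ through a tag effect, and untransformed cells only tell you the background.

Before testing either step, fuse both kinases to an unrelated monomeric protein such as mScarlet, using the same promoter, linker and end. Make sure the new wild type still regulates length. Trace flagella from base to tip in all four strains at similar expression, and divide mean tip signal by mean shaft signal after subtracting background from each.

A mutant excess with both tags, larger than the spread among transformants, justifies two-color kymographs with an intraflagellar transport marker. A dot seen only with GFP is probably artifactual, though you should confirm that with monomerized GFP because red tags can also misbehave. How common this is remains unknown, and self-association is an unproven cause.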